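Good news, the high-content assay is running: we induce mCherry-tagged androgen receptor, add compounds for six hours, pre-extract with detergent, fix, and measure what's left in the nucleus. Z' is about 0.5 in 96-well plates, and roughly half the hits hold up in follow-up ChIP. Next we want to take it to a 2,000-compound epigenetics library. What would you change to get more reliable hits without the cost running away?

I'd keep the primary screen lean and put a cheap confirmation step before ChIP. A Z' of 0.5 is workable, so the biggest gain is probably separating changes in AR abundance from changes in binding. Epigenetic inhibitors, particularly HDAC and BET inhibitors, can raise or lower transgene expression within six hours, which can mimic or hide altered retention.

Image mCherry live just before extraction, then score retained signal relative to total for each well. Binding can saturate, so the ratio won't fully correct for expression. Flag compounds that shift the total, even if retained signal looks unchanged. Use Hoechst to flag cell loss and abnormal nuclei, and the live images to flag fluorescent compounds. Automate extraction if you can, because small timing differences add noise.

Screen at one concentration, around 1 µM, in duplicate on separate days, with androgen held near its EC80 if you want inhibitors. Moving to 384 wells cuts this from about 50 plates to 14, including 32 control wells each for DMSO and enzalutamide. Pilot two plates first, and stay with 96 wells if extraction becomes uneven. Normalise to DMSO, since a focused library may contain many actives.

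Retest the best 50 to 100 in a six-point dose response, alongside an unrelated chromatin-bound mCherry fusion. For promising compounds that shift total AR, titrate the inducer until levels match DMSO and compare retention there. Then stain for endogenous AR in LNCaP or VCaP cells, and reserve ChIP for the best 10 to 15, favouring targets hit by different chemotypes.

Before scaling up, run your old confirmed and failed hits through these filters to see which actually separate them.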